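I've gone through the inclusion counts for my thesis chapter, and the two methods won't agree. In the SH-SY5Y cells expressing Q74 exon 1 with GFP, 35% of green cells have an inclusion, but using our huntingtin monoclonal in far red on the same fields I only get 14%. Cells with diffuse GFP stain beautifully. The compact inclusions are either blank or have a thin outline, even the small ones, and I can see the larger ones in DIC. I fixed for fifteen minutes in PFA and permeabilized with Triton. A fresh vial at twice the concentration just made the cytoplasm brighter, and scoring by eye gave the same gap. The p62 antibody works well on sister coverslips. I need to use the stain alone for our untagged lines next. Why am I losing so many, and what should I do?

Most likely your clone's epitope is poorly available in compact inclusions, so more antibody will not help. Another clone may fill the same inclusions, so rings need not mean an impermeable core. Look up your epitope: N-terminal helix antibodies can stain inclusions weakly, as do polyQ antibodies such as MW1 and 1C2.

I would compare these on sister Q74-GFP coverslips:

1. Co-stain, without retrieval, with an antibody against the pure proline repeats from a different host species. These can label interiors, but stain diffuse protein poorly and miss some inclusions. Try several clones, since some work poorly at long polyQ lengths. MW8 or EM48 are also worth trying if your constructs contain the epitope. MW8 works best on protein ending at the exon 1 C terminus, and may label only rims.
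2. If inclusions stay blank, add antigen retrieval. Start with 10 mM citrate, pH 6, at 90 to 95°C for 10 minutes, then incubate with primary overnight at 4°C. If that fails, try brief formic acid treatment. Both can destroy GFP fluorescence and lift cells, so use coated, gridded dishes and image the GFP first.
3. Co-stain for p62. It provides a useful fallback, but misses some inclusions and also labels unrelated bodies.

Count rings or filled inclusions in either antibody channel. Before moving to untagged lines, measure the fraction of GFP inclusions each method detects, using untransfected and short-polyQ controls for false positives. Keep your current antibody in a separate channel to identify expressing cells, and confirm the untagged results with a filter trap assay.

For the thesis, report 35% as the GFP-based estimate and explain that this clone undercounts. Avoid applying a correction factor, since detection may differ between lines.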